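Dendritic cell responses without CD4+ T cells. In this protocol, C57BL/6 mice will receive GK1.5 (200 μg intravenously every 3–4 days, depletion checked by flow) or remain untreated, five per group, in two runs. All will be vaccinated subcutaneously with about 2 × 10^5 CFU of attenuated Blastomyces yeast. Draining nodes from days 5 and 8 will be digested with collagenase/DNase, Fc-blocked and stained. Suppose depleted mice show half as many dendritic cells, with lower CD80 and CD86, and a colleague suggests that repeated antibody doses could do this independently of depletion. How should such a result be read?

Let's list what separates our groups besides CD4+ T cells. Only one receives injections of rat IgG, so any effect of that won't cancel. Could it halve dendritic cell numbers and lower costimulation? A few 200 μg doses are small beside the mouse's own circulating IgG, roughly milligrams, and both groups receive a strong local yeast stimulus. Contaminating endotoxin would tend to raise CD80 and CD86. Nonspecific suppression on this scale is therefore unlikely.

We should also consider that some mouse dendritic cells express CD4 and could be removed directly. To explain the result, they would need to make up about half the population and be its more activated part. In inflamed skin-draining nodes, filled with migratory and monocyte-derived cells, they are a minority, so this should contribute only modestly.

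Meanwhile, losing CD4+ T cells removes CD40 ligand and cytokine signals that support dendritic cell accumulation and maturation, which predicts both observations.

We should read the result as evidence that CD4+ T cells support dendritic cell numbers and activation in these nodes after vaccination. A rat IgG2b isotype group would address the colleague's point directly, but we would expect it to resemble the untreated mice.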